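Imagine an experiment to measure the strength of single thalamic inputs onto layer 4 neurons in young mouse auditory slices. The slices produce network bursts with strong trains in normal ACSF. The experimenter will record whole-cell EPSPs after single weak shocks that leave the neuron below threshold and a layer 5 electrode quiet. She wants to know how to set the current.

**When does lowering the current cause trouble in these slices?**

It causes trouble when the aim is to image cells that spike directly to thalamic input. Network bursts can begin at lower currents than detectable early spikes, so avoiding bursts this way risks losing the desired cells. Such mapping may call for a stronger stimulus with high-divalent ACSF or APV.

**Does that concern apply to her measurement?**

It does not. She is measuring subthreshold synaptic responses and needs no cortical neuron to fire. Her shocks evoke no bursts, and the patch electrode resolves each EPSP's onset. Raising divalent ions could also change transmitter release, and therefore the amplitude she wants.

**How should she set the stimulus?**

She should start below response threshold and increase the current until EPSPs appear in an all-or-none way, mixed with failures. She should check that latency is consistent and under 5 ms, and that a slight increase in current leaves successful responses about the same size. She should then collect her trials at that weak setting in normal ACSF.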